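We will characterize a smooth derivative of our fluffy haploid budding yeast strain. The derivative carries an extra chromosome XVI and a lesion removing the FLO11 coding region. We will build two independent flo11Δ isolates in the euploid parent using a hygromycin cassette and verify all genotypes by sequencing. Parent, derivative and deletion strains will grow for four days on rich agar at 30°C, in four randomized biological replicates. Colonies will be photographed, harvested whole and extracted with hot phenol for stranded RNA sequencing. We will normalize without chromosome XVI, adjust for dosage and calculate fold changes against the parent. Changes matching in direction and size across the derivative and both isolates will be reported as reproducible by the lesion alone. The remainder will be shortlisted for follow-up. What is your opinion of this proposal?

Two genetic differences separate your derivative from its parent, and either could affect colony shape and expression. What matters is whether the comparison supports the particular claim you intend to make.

Could flo11Δ be a misleading comparison? Deleting FLO11 removes colony structure, but it also removes a surface protein whose loss may alter expression by other routes. That would matter if you attributed the shared changes to smoothness, which would require a smooth mutant that still expresses FLO11. The match would also be less direct if the derivative merely expressed less FLO11, since a complete deletion might overstate that defect.

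Neither condition applies. Your derivative lacks the coding region, and you claim only that this loss can reproduce the shared changes. Deleting the gene in the euploid parent tests exactly that, whatever the mechanism and even if chromosome XVI has overlapping effects. Two sequenced isolates guard against stray mutations, excluding chromosome XVI protects the normalization, and the remaining genes are shortlisted without an assigned cause.

I would go ahead as planned, with both isolates and four replicates.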